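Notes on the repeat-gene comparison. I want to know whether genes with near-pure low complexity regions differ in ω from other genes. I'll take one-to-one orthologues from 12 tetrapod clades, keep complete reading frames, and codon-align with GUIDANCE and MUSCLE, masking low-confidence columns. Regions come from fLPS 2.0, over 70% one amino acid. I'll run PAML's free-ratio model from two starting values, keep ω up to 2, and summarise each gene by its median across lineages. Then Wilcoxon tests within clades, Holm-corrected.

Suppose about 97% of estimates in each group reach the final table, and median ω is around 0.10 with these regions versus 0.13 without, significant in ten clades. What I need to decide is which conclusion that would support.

A gene in this analysis accumulates synonymous and amino acid changes along each lineage, then passes through alignment, masking and filtering. The question is whether it still represents its history when its ω is recorded.

At alignment, its repeat is the part most likely to be lost, because slippage makes the columns uncertain. The gene therefore arrives at PAML represented mainly by its confidently aligned sequence, and changes in repeat length go uncounted. This protects against spurious substitutions. It could favour lower ω if repeat-bearing genes also lose much more fast-evolving flanking sequence, so the masked fractions are worth reporting, but removing a short tract from hundreds of codons should usually change little.

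Next, a branch with almost no synonymous changes may give the gene an enormous, unstable ω, which the cutoff discards. To create the difference, that loss would need to be substantial and unequal. Here both groups lose about 3%, which moves a pooled median by only about 1.5 percentile points, in the same direction for each. That is very unlikely to open a gap from 0.10 to 0.13, particularly with each gene summarised by its median. The 70% purity threshold assigns the gene to a group without reference to ω. It defines the class being studied, and leaving less pure repeats among the comparison genes would more likely dilute a difference than create one.

The result would support the conclusion that genes with near-pure low complexity regions have modestly lower ω, by about 23%, across most of the tetrapod clades examined, consistent with stronger purifying selection on their alignable coding sequence. This is an association at gene level, in clades that share many of the same genes. It would not show that the repeats themselves are constrained or that they cause the constraint.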